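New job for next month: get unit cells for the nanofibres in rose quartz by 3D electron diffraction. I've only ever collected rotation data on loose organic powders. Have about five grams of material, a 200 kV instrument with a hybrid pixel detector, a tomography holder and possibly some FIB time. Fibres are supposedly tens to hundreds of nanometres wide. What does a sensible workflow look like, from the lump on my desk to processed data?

I would dissolve the quartz, put the freed fibres on a grid, and collect continuous rotation data much as you do for powders. Expect a dumortierite-related borosilicate.

- Keep a reference piece and crush 1 to 2 g of the pinkest material to millimetre chips. Fine grinding shortens the fibres.
- Have an HF-trained lab digest it in 40 to 48% HF, allowing hours to days depending on temperature and chip size. HF exposure can be fatal, so hand this step over. Ask for the flaky residue, thoroughly washed and never evaporated down in the acid, which deposits fluorides.
- Disperse a little in ethanol, sonicate for a minute or two, and dry 3 µL onto continuous or lacey carbon.
- Choose straight, isolated fibres about 50 to 200 nm wide. Check for Al and Si by EDS, if available, after diffraction.
- Set eucentric height carefully and collect over about ±60°, starting at 0.5° per frame and 1° per second. Room temperature should be fine, and they should tolerate more dose than your organics.
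- Measure 10 to 20 fibres lying at different angles to the tilt axis to improve coverage. Record a gold or aluminium standard with identical lens settings.
- Process in PETS2, DIALS or XDS. Index each fibre independently, then compare cells before merging anything.

Dumortierite is orthorhombic, with axes near 4.7, 11.8 and 20.2 Å, the shortest along the fibre. Expect roughly 1% accuracy after calibration. Inspect reciprocal space sections for superlattice spots, streaking and pseudohexagonal twinning before accepting the software's cell. If you recover enough residue, powder XRD will refine the average cell more precisely.

Without HF access, try crushing the quartz and searching thin fragment edges, although fibres will be scarce. Save the FIB for cases where you need their orientation in the host or suspect acid damage, since a lamella can easily miss them. Arrange the digestion now so there is time for a second batch.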